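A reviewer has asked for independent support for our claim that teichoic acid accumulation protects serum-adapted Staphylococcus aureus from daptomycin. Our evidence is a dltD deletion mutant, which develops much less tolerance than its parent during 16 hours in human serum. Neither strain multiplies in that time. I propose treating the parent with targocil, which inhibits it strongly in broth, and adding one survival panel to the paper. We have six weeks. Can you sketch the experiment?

Spend the first weeks establishing a real chemical block. Despite its broth potency, targocil can permit D-alanylated teichoic acid to accumulate in serum at doses as high as 128 µg/ml, making a negative panel uninformative.

Incubate the parent in one batch of serum, either alone, with tarocin A1 (64 µg/ml), or with tunicamycin (128 µg/ml). Both drugs inhibit the entry enzyme TarO and should prevent accumulation, although experience across strains is limited. Tarocin A1 guards against tunicamycin's possible effect on peptidoglycan. Verify by colony counts that the cells survive treatment.

Next, prepare teichoic acid from equal numbers of these cells and exponential broth cells. Obtain polymer levels from alcian blue native gels and D-alanine levels enzymatically. Revise the treatment until (inhibitor − broth)/(serum − broth) is about zero for each. Only then run the daptomycin challenge, with all groups in serum.

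Be prepared for tolerance to persist. The drugs spare existing polymer, whereas the deletion removes D-alanylation from the outset and can also reduce peptidoglycan accumulation. Measure peptidoglycan by dry weight in both strains before keeping your claim.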